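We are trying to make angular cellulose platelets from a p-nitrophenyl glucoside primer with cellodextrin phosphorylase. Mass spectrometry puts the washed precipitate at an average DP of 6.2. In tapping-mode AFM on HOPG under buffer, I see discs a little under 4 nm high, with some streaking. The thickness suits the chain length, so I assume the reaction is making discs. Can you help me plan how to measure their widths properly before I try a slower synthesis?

Images like these arise when this material meets graphite, where it tends to appear as soft, round features that the tip follows poorly. On mica it appears as rigid sheets of nearly the same height. Your thickness therefore does not validate the discs, and you should change the support before changing the synthesis.

1. Disperse the same batch in water at about 4 mg/mL, and spread 60 µL on 1 cm² of freshly cleaved, untreated mica.
2. Air-dry for 16 hours at room temperature, rinse with deionised water, and remove droplets with gentle carbon dioxide.
3. Add a nail polish border, let it set, mount the sample, and add 220 µL of 50 mM sodium acetate, pH 5.0.
4. Tap at low force with a probe of about 0.25 N/m and 5 nm radius.
5. Take several profiles across each isolated sheet, checking trace against retrace and rescanning.

Report the widths as those of mica-bound, dried and rehydrated particles. The evidence is limited, and either surface may reorganise or select particles, so keep your graphite images for comparison.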